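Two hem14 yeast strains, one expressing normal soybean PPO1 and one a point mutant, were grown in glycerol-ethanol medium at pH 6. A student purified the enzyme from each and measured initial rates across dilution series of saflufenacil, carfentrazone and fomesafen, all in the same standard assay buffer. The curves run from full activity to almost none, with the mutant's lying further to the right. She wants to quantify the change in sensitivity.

When the readout is yeast growth, herbicide must reach PPO inside living cells, which can demand very high doses and a different pH for each compound. These rates come from purified protein, so no cell stands in the way, and one buffer is appropriate.

The enzyme meets the added concentration I directly, so fractional activity follows the usual curve, 1/(1 + (I/IC50)^h), where h is the slope. Fit each curve, then divide the mutant IC50 by the normal IC50 for each herbicide. Report those ratios, with confidence intervals, as reduced enzyme sensitivity.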